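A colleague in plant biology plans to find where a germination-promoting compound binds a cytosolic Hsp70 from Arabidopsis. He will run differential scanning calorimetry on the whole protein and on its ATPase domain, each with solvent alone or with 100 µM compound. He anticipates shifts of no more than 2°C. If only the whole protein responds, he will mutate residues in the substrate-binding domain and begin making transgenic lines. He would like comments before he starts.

The weak point is the jump from a lost shift to months of plant work. With human Hsp70, the detergent CHAPS gives a 1–2°C rise that vanishes in the isolated ATPase domain, which is exactly the result he would accept as a site. That mimicry is not established for the plant protein, but the control costs only six more scans and should go in. Results vary among labs, and detergents can also lower melting temperatures, so he needs to see which way his own protein moves and how far.

I would revise the plan as follows. Bring both constructs to 7.5 µM in one batch of buffer, with DMSO at 1% in every sample. Run triplicates of solvent, compound, ADP as a known ligand, and CHAPS, with all additives at 100 µM. Express every melting temperature as a difference from the solvent value for that construct.

Should CHAPS copy the compound, the melts have not located anything. The compound should stay in the project, since weak binding at a true site could look identical. Should CHAPS give no shift or an opposite one, the deleted region is still a reasonable candidate.

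He should next measure binding directly, regardless of that outcome. Surface plasmon resonance on both constructs would do, using successive halvings from 200 µM if solubility permits, with ADP as the positive control. The response should level off, and for one site it should not pass the immobilized protein signal times the ratio of compound mass to protein mass. With 7,000 response units of a 70 kDa protein and a 300 Da compound, the limit would be 30 units.

If binding levels off within that limit and needs the deleted region, he can proceed to mutants. If it never levels off, it may be weak or nonspecific, and the transgenic lines should wait for structural evidence.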